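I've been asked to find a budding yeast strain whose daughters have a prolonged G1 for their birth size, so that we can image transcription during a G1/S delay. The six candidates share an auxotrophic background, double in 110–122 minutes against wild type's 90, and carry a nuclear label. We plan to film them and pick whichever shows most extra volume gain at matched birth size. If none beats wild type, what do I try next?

Before ordering more strains, I should ask what else moves our yardstick. We're using an amount as a proxy for an interval, among groups that build that amount at different speeds. When an unrelated trait feeds into an index, it can swamp the effect being sought. In wheat, simply turning a leaf over can shift an optical water estimate more than irrigation does, probably because structure or composition affects the same wavelengths.

For us, the intruding trait is growth rate, and it pushes every candidate downward. A strain doubling in 120 minutes needs a G1 a third longer just to draw level on gain. I could throw away exactly the strain we need.

The useful fact is that, within this range of growth rates, a wild-type daughter's G1 duration at a given birth size hardly changes. Minutes will therefore show delays that volume hides. I'll return to the same movies and time at least 100 daughters per strain, using only those born 100 minutes or more before the end so that long waits aren't lost. I'll make ten equal-width bins where the central 80% of candidate and wild-type birth sizes overlap, and average the differences in median duration. The strain with the largest positive score gets a repeat with 300 daughters.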